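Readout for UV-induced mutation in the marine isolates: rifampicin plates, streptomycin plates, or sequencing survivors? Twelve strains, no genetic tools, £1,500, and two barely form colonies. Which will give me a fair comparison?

I'd use rifampicin for the ten that form decent colonies. Resistance arises through many different substitutions in rpoB, so it picks up UV mutagenesis well, cheaply and without genetic tools. Streptomycin has a much narrower target, mainly in rpsL, and seawater salts weaken its activity, so I'd keep it for strains that are already rifampicin resistant.

Measure each strain's MIC on your marine medium first, then select at a consistent multiple, say ten times, checking that a dense inoculum gives no background lawn. This often lands around 20 to 100 µg/ml. Keep the plates dark and restreak a few colonies to confirm resistance.

Pilot a survival curve, perhaps 0, 2, 5, 10, 20, 40 and 80 J/m² of UVC, then choose two or three doses per strain, giving roughly 10 to 50% survival as a starting point. Mutants must survive to be counted, so a single high dose can make a sensitive strain look non-mutable. Try a gentler dose before calling any strain negative.

Irradiate thin suspensions in clear artificial seawater, using at least four independent cultures per strain, each with an untreated portion. Recover in the dark for three or four doublings rather than a fixed time, then plate for mutants and total counts, aiming for 10⁸ to 10⁹ cells per selective plate. Report induced minus spontaneous frequency against both dose and survival, since fold changes alone are distorted by differing backgrounds. The number of usable rpoB mutations also varies between species, so don't make much of small differences.

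For the two poor colony formers, try dilute marine medium, added pyruvate or gellan gum, with longer incubation. If they only grow in liquid, estimate total and resistant cells by most probable number in 96-well plates, running one good colony former both ways as a check.

Sequencing is the least biased readout, but at roughly £50 to £100 a genome you could barely afford a parent and one survivor per strain, and survivors may carry few or no mutations. I'd spend about £600 on plating and save the rest for sequencing several survivors and controls from the most interesting pair.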